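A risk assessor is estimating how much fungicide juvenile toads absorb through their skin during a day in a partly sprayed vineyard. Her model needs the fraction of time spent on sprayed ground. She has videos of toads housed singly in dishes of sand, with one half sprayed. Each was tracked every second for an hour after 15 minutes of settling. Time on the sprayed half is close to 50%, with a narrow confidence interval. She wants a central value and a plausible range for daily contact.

**1. Can she enter 50% and use the confidence limits as her range?**

No. Her model concerns a day, and both the estimate and its interval describe one hour. Some toads do not move at all that early, and avoidance may depend on where they eventually rest. A product can therefore look neutral at first even though toads spend only a quarter of the day or less on it. The interval places no limit on that later behavior. Extra animals or frames would only describe the same hour more precisely.

**2. How should she obtain the daily figure?**

She should record for about 24 hours, with infrared light in the dark phase, using more than 16 toads if possible. One position every 15 minutes gives nearly the same mean as continuous tracking, although a borderline effect may lose significance.

After excluding a boundary strip, such as 2.5 cm in a 20 cm dish, she calculates each toad's occupancy as 100 × treated time / (treated time + clean time). She compares these values with 50% by a Wilcoxon signed-rank test, controlling the false discovery rate if she tests several products.

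She then confirms that the toads visited both halves, plots hourly and cumulative occupancy, and extends the test if the estimate is still drifting. This check matters because the evidence comes from one species on freshly sprayed sand, and the minimum adequate duration is unknown. With continuous tracks, she can also divide distance by time on each side. More movement per hour on sprayed sand fits reluctance to rest there, without proving it.

**3. What belongs in the assessment meanwhile?**

She should write that no avoidance was detected in one hour and that daily occupancy remains undetermined. Any value entered must be labeled an assumption. Even clear full-day avoidance would not demonstrate protection in the vineyard, where the response on natural soil may be weaker.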